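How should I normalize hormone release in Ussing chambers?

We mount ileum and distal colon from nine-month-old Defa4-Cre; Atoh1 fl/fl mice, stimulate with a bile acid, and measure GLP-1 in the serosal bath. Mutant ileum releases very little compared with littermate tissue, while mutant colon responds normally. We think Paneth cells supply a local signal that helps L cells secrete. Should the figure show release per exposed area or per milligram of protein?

Count the enteroendocrine cells in adjacent tissue before choosing either denominator. L cells require Atoh1, and by nine months this cross may have lost secretory lineages broadly in the small intestine. The colon is spared, so missing ileal L cells could produce your whole result. A normal colon shows only that the defect is regional.

Stain both segments for chromogranin A, GLP-1, MUC2, and lysozyme. Compare ileal counts per crypt-villus unit with age-matched controls, using colon as the positive control for everything except lysozyme. Score DCLK1 separately, because ileal tuft cells can arise without Atoh1.

If L cells are depleted, neither normalization will reveal a Paneth signal. Run the chambers again at 6–10 weeks, after confirming that the other lineages remain, and corroborate any defect with a model that kills Paneth cells directly.

Support for this progression is limited and comes from animals overexpressing TNF. Its onset is unknown, so validate each age you put in the chambers.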